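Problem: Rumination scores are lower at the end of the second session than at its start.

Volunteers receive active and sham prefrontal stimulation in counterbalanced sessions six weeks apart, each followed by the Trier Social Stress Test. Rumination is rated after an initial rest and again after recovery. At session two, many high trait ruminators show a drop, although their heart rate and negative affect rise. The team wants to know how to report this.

Such data can arise when scores drift down during setup and stimulation, so that any later rise starts well below the initial rating. On repetition, expect very few reliable increases over that rating, and reliable decreases in perhaps a third of high ruminators. Arousal and mood cannot tell you whether rumination was induced.

Remedy: In remaining sessions, add a rating immediately before the stressor, keeping matched rests before the initial and final ratings. For each session and trait group, subtract each baseline from the final score. Divide by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is reliability, keeping this divisor unchanged across sessions. Report the shares above 1.96, below −1.96 and between.

If both comparisons show no mean rise and increases near the chance rate of 2.5%, session two says little about prevention. Compare treatments at session one and recalculate power. Without the added rating, report that the drop's timing is unknown, and claim neither failure nor reversal.

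The early drift is unconfirmed for second sessions alone, so plot your own scores.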